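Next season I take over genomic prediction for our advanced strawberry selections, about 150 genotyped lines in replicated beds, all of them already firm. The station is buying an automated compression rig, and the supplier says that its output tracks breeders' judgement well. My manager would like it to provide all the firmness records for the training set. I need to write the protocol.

Tracking breeders' judgement isn't enough to qualify the rig. Across soft to very firm families, a compression tester correlates with trained assessors' scores yet misses associations that they reveal. Our lines are uniformly firm and our rig is new, and the advantage isn't established for either circumstance. I need our own comparison.

I'll have staff learn shared nine-point scales for skin strength and flesh firmness, kept as separate traits. Ripe primary or secondary berries, three per plant where possible, will go through the rig and then be scored, all on picking day, with date and scorer logged.

Mixed models, with likelihood ratio tests for date, scorer and block, will give adjusted line means to weight by replication. For each trait I want H² = Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate number. I also want the correlation between predicted and withheld means over 100 random 80:20 splits.

Should both methods disappoint, I'll examine our narrow firmness range and replication. Otherwise, the rig stays secondary until it matches the scores on both measures.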